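When does identical treatment make an unfair test? The DNA repair enzyme APE1 cuts one kind of damage briskly in standard buffer while nearly ignoring a peptide-bearing version. Lower the magnesium and pH and, for unexplained reasons, it slowly cuts that too.

Clinical isolates of the yeast Candida can likewise seem harmless in a culture medium that discourages their invasive filaments, while the laboratory strain still damages cells. The mechanisms differ, but each default happens to favour one contestant.

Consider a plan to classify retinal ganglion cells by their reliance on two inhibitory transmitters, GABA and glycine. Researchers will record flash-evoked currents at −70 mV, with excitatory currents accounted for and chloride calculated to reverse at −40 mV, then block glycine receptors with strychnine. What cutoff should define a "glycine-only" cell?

Here the default is a voltage, and the contestants are currents, each vanishing at its own reversal potential. In auditory brainstem neurons, GABA's can sit 10–15 mV below glycine's and up to about 30 mV below the calculated value. If retina behaves similarly, mixed cells could be labelled glycine-only. That remains a suspicion, since the cause is unknown and evidence across laboratories is mixed.

Check before choosing any cutoff. Measure each component in each cell from about −105 to +15 mV, correct the voltage errors, and see where each curve crosses zero. Then classify cells by the curves' relative slopes at −60 mV, which measure conductance.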